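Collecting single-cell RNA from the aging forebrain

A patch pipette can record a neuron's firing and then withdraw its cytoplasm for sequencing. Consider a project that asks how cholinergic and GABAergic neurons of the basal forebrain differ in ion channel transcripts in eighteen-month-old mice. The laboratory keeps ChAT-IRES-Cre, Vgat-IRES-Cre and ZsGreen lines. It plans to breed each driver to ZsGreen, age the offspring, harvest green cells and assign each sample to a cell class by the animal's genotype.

The two halves of this project need different labeling. A reporter cross preserves a mark of Cre expression from any time in life. With Vgat-IRES-Cre, that mark can appear in over half of the local cholinergic neurons, whose transcripts would then enter the GABAergic group and blur the comparison. ChAT-Cre crosses usually label cholinergic cells almost exclusively, performing about as well as adult viral labeling.

For the Vgat group, therefore, age mice carrying only the driver. Four weeks before harvesting, inject about 30 nl of a Cre-dependent fluorophore AAV at coordinates confirmed in a pilot. Partial coverage is enough when cells are collected singly. The ChAT group can keep its cross, although injecting both groups matches their exposure to surgery and virus.

Because specificity varies among laboratories and animals, test it at the harvest age. At least 95% of fluorescent cells in the sampled nucleus should show the intended marker, using immunostaining for ChAT and in situ hybridization for Vgat. Exclude animals with obvious stray label, and confirm that injected Cre-negative littermates show essentially none.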